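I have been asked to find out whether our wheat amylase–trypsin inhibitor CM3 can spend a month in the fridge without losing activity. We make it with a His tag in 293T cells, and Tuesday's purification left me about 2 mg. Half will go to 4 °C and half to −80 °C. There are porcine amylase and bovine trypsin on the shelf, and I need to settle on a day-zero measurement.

The name tempts me toward those two bottles, but human-cell CM3 can leave both enzymes uninhibited even when fresh. I would have no starting activity to lose. I'll order α-glucosidase, the best-supported target for this subunit from this host. That support is slim, so before storing anything I'll check for dose-dependent inhibition against matched buffer, with acarbose as my positive control and a mock purification as my negative. If that works, I'll titrate again in a month and report percent activity remaining as 100 × IC50(fresh) / IC50(stored).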